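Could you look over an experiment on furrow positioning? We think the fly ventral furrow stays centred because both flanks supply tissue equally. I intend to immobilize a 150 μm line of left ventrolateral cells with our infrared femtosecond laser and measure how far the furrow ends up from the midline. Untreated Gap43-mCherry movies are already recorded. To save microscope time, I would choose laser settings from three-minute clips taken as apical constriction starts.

Settle the focal depth before anything else. Aim at the boundary between the apical surface and the vitelline membrane, adjusting focus along the line to stay on it. Anchors made there hold through invagination. Those made 2–5 μm beneath the surface resist briefly and then let go, so you could underestimate the furrow's displacement.

Your clips cannot tell the two apart, because even untreated lateral cells barely move that early. Their ventral shift of roughly 35 μm starts about six minutes after ventral cells have lost a fifth of their apical area.

For a 1,030 nm, 50 MHz source and a 1.1 NA water objective, begin with 40 ms exposures and about 200 mW at the filled back aperture. Other optics need recalibration. Run the line parallel to the anterior–posterior axis.

Film all of invagination and draw a kymograph across the line in every embryo, since failure rates are unknown and pulled tissue can tear free. An intact anchor should draw the furrow leftward. If treated cells start travelling ventrally, end the measurement there and revisit your focus.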